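A condition shared by all samples can shift them all without showing up in any comparison.

Urethane anaesthesia, for example, slows the spontaneous electrical oscillation of a degenerating mouse retina, by an unknown mechanism. Averaging more animals under urethane merely gives a more precise estimate of the altered rhythm.

Similarly, fly neurons marked with one genetic driver can have apparently stunted branches, possibly from driver toxicity. Finding that shape in many brains proves little, because each was labelled the same way. Both baselines need outside confirmation.

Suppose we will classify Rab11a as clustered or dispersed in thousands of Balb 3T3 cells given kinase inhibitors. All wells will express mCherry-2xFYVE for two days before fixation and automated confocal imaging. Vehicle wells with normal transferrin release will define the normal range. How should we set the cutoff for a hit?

Those vehicle wells resemble the anaesthetised mice, since their PI3P is already being sequestered. The cutoff would accept scattered Rab11a as normal, and true hits would be lost.

An expressed PI3P probe can itself dismantle the pericentriolar compartment, as Vps34 inhibitors do, with no change in transferrin release. Gating on low mCherry cannot be trusted to repair this. Screen probe-free cells, staining EEA1 if endosomes must be marked. On each plate, include vehicle, where about half of Rab11a should be juxtanuclear, and 3 µM VPS34-IN1 for an hour as the dispersed reference. Set the cutoff between those two distributions.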